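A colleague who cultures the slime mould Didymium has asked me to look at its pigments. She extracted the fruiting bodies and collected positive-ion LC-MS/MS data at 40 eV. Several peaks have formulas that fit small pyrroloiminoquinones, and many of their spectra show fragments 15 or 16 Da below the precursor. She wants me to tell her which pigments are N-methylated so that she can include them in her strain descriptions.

Those gaps of 15 and 16 Da are tempting, but they can't answer her question. Even methyl-free makaluvamine I sheds •CH₃ and CH₄, seemingly through a rearrangement whose mechanism is unknown. That behaviour belongs to the molecule, whether a sponge or a slime mould made it, and better mass accuracy would only confirm the same lost atoms. I need evidence that the intact pigment carries an additional carbon on its core.

I'll start by finding how far known compounds read from their calculated masses in her runs. Next I'll sort the pigments into classes, taking HCN and CH₃NO losses as hints of unbranched makaluvamines and CO losses as hints of damirones. Ions at m/z 249–251 or near 211.04 would make me consider discorhabdins or tsitsikammamines, respectively, and I have no N-methyl marker for the former.

Then comes the comparison that counts. Within a class, both the precursor and its core-bearing fragments should sit 14.0157 Da above those of the unmethylated parent. For a makaluvamine, I want 202.0975 in place of 188.0818.

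Other substituents could confuse me. Any retained bromine adds 77.9105 Da, and the spare carbon might be O-methyl, S-methyl or leftover side chain. Unmethylated makaluvamine D, for instance, gives m/z 201 by keeping one side-chain carbon.

I'll call a pigment "putative N-methyl" if formula and shifted fragments concur or an N-methyl reference spectrum fits. If that kind of evidence indicates no methyl, I'll write "putatively unmethylated" despite any 15 Da gap. Anything else gets no assignment.

The markers come from one instrument and largely tentative identifications, so I'll test my calls on makaluvamines I and A using her settings. I won't lean on loss intensities unless several standards of each type separate cleanly within the class. If she wants exact positions, we'll need NMR or a standard with the same retention time and spectrum.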